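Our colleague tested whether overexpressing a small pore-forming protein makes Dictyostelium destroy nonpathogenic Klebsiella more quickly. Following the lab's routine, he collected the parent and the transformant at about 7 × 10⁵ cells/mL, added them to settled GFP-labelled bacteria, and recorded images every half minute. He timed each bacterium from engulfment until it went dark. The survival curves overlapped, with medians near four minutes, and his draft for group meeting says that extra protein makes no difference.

The scoring is reasonable, but the conclusion is premature. His parental cells finish in about eight frames, so even a better killer would have little opportunity to pull ahead. The most useful change is to make the control slower by harvesting later. At a few million cells per millilitre, destruction can take several times longer while ingestion looks normal.

That behaviour is not established across strains, so he should first film the parent alone from cultures at 0.7, 2, 3.5 and 5 × 10⁶/mL. He should lock in the lowest density that yields a 15–20 minute median in cells that still crawl and eat well. Both lines must then reach that density together, because an overgrown parent would make the transformant look falsely efficient.

For each independent repeat, he should integrate both Kaplan–Meier curves over 0–75 minutes and report 100 × parent area / transformant area. Scores reliably above 100, with similar uptake, would support faster destruction in dense cultures. For now, his draft should say that the question remains open.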